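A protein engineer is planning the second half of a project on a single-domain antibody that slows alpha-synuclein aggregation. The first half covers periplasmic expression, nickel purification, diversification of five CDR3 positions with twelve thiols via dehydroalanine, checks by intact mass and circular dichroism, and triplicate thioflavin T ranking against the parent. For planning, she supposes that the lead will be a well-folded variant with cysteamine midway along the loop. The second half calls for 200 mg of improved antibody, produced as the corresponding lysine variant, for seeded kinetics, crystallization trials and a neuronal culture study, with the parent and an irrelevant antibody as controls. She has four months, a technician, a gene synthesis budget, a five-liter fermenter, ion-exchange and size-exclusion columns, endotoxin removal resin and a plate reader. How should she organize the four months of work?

The schedule rests on lysine reproducing whatever made the cysteamine variant better. The side chains are close, with sulfur replacing one methylene, and although the cysteamine-derived amine is somewhat less basic, both should be mostly protonated near neutral pH. The larger difference lies in the backbone. Forming dehydroalanine erases the stereochemistry at the alpha carbon, and thiol addition can restore it in either configuration. The screened lead will therefore probably be a mixture of L and D forms, whereas the fermenter will make only L-lysine.

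Midway along CDR3, a D residue could favor a turn that the L residue rarely adopts, and that form might supply much of the improvement. Intact mass cannot distinguish the two, circular dichroism mainly reports the framework, and triplicate assays simply retest the mixture. The L form may well be the active one, but nothing in the first half establishes this, so there is a real risk of producing 200 mg of antibody no better than the parent.

Other concerns are less serious. Residual cysteamine should be removed by ordinary cleanup, and incomplete conversion would appear in the mass spectrum. The quantity is plausible from a few five-liter runs, and the columns and resin address the aggregates and endotoxin that could distort the kinetics or harm neurons.

The first three to four weeks should go to ordering the lysine gene, making a few milligrams in flasks, and comparing it with the chemical lead and parent in one thioflavin T dilution series, while the technician prepares the controls. If the advantage survives, month two covers fermentation and purification, leaving two months for crystallization, seeded kinetics and neurons. If it disappears, the lysine scale-up should be dropped and the time spent on smaller batches of the chemical lead, treated as a probable mixture, with kinetics and neurons taking priority over crystals.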